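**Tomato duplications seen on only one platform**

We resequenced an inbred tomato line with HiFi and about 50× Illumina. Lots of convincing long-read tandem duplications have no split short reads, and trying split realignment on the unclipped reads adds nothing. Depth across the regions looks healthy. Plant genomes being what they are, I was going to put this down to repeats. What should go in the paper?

Measure how distinctive each junction is and how many perfect short reads cross it before naming any cause. Healthy depth settles neither question, as it pools error-laden reads with reads from other copies. In human data, most duplications like yours, about three in four, have informative junctions that are seldom sequenced correctly. That proportion is not established for tomato.

Start with calls separated by 4 kb or more and make a HiFi consensus of each, extending 2 kb either side. Keep it only if it holds the single expected event, agrees closely with three or more spanning reads and leaves no residual variants.

Cut out all read-length windows over the breakpoints. Your distinctiveness score is the fraction aligning better to a reference containing only that duplication than to the untouched reference. Now map the Illumina data to the consensuses and count exact breakpoint-spanning matches.

Report how many junctions are uninformative (below 0.3), and how many are distinctive (0.5 upwards) but starved of reads. Under five reads is a rough guide; calibrate against your supported duplications, since yours are mostly homozygous.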